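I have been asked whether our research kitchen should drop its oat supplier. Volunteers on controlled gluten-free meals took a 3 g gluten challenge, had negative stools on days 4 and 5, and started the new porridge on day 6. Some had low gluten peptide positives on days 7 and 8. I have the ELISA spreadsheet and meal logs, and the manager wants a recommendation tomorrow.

My first instinct is to blame the oats, since the stools had turned negative. But a gram-scale challenge can reappear a week or more later, after negative days, at just these low levels. Days 7 and 8 fit both sources, so I will label those positives "indeterminate, possible carryover". They cannot justify dropping the supplier.

I will have the oats assayed directly. Since rebound frequency is poorly known, I will also propose following challenged volunteers who get no porridge, with the same sampling and negative-stool requirement.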